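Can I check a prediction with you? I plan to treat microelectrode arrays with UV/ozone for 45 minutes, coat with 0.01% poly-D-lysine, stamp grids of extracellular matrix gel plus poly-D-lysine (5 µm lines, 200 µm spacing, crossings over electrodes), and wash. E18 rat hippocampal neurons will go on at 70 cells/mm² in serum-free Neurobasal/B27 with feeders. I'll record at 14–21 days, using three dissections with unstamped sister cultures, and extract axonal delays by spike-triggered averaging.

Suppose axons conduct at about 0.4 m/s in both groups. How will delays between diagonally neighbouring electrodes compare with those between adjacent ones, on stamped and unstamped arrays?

A stamped grid confines axons only when the gaps are much less adhesive than the lines. So what is in your gaps? You coat the whole array with poly-D-lysine first, and nothing covers it afterwards. That is a standard substrate for hippocampal neurons, and washing won't remove it. The matrix lines may bias early growth, but neurites can cross 200 µm within days, so by 14–21 days I'd expect largely random networks on both sets of arrays.

At 0.4 m/s, adjacent electrodes 200 µm apart give about 0.5 ms. An axon confined to the grid would travel 400 µm to the diagonal neighbour, taking 1.0 ms. Yours can cut across, covering about 283 µm in 0.7 ms.

I'd therefore predict diagonal delays roughly 1.4 times the adjacent ones in both groups, with meandering adding time and scatter. To get the twofold ratio, stamp onto a cell-repellent background, such as a thin agarose layer, and check confinement by imaging before you record.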